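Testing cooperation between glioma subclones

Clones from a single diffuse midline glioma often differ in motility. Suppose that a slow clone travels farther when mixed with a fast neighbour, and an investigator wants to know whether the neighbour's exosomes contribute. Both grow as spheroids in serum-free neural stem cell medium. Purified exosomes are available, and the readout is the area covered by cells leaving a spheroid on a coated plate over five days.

A recipient spheroid is already exposed to exosomes, because it makes its own. Its medium also contains potent growth factors despite being serum-free. Extra exosomes may therefore have no visible effect even when they can support movement. The first experiment should lower the recipient's supply and ask whether donor exosomes can replace it.

**Establish suppression.** Titrate GW4869 separately for each recipient clone, taking 10–20 µM as a starting range. Cells must remain viable for all five days, since dying cells also stop migrating. Verify that fewer vesicles are released per cell. Suppression is incomplete, and a fall of about two thirds is at the upper end of expectations. If no safe dose reduces release, the design cannot answer the question.

**Treat four groups.** Group A receives vehicle and plain liposomes, and B receives vehicle and donor exosomes. Group C receives inhibitor and liposomes, and D receives inhibitor and donor exosomes. Hold DMSO constant and keep the inhibitor present. Apply exosomes from untreated donors at 10 µg/mL protein on days zero, two and four.

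**Calculate rescue.** Record areas daily and divide by the day-zero area. The primary contrast is D − C. Simple addition is measured by B − A, and inhibition by A − C. Provided inhibition is clear, the fraction rescued is (D − C)/(A − C). Use independent experiments to test the interaction, (D − C) − (B − A), which indicates whether suppression revealed a response.

**Limit the conclusion.** Rescue alone shows that donor exosomes sustain migration in depleted recipients. It establishes neither acceleration of untreated cells nor donor specificity. The latter requires comparison with equal amounts of recipient exosomes under inhibition.

The approach rests on few tumour cultures and one drug, and the saturation explanation is unconfirmed. Sensible checks include reduced growth factors, a mock isolate and a proliferation assay. RAB27A knockdown helps distinguish exosome loss from the drug's other effects on ceramide metabolism.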